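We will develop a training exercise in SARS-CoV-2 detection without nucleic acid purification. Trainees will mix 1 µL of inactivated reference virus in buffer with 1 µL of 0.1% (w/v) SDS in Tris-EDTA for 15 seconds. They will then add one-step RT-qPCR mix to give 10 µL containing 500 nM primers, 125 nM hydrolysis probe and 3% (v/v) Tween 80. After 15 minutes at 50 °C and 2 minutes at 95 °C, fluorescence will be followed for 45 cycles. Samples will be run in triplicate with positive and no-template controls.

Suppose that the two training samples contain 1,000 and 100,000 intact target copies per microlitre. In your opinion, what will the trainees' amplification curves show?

The main chemical question is whether the SDS that opens the virus will also disable the enzymes. Mixing equal volumes gives 0.05% SDS during lysis, and making up to 10 µL lowers this to 0.01%, or roughly 0.35 mM. That much SDS on its own could inhibit Taq polymerase and reverse transcriptase. However, 3% Tween 80 is roughly 25 mM, about a 70-fold molar excess and far above its critical micelle concentration. It takes SDS into mixed micelles, leaving very little free to bind protein. The enzymes arrive together with the Tween, so they are never exposed to unbuffered SDS for any appreciable time. Suppression would require most of the SDS to escape capture, which is implausible at this ratio, and Tween itself is generally well tolerated.

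A second question is whether 15 seconds releases enough RNA. Detergent acts quickly on a lipid envelope in clean buffer, and the 15 minutes at 50 °C in Tween gives further opportunity for release. Even 10% recovery would leave 100 copies in the weaker reaction, delaying its curve by about 3.3 cycles without abolishing it. A similar fractional loss in both samples would also preserve their spacing.

The trainees should therefore see clear sigmoidal curves for both samples, with closely grouped triplicates. The reactions receive 100,000 and 1,000 copies, so the stronger sample should cross threshold about 6.6 to 7 cycles earlier. Rough Ct values are 21 to 24 and 28 to 31 respectively, depending on the assay and threshold, and the final plateaus may be similar. The positive control should amplify and the no-template control should stay flat.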